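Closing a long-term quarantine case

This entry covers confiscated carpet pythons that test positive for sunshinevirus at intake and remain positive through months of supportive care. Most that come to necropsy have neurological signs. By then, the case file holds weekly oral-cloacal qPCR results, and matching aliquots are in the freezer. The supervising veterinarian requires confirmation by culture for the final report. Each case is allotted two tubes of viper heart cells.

1. Search the entire file for the swab with the greatest viral load. Shedding persists but varies, so this choice matters most.
2. Clarify that aliquot and filter it at 0.45 µm for the first tube, because swabs carry bacteria and fungi.
3. Use pooled liver and kidney homogenate for the second, because these organs often yield virus.
4. Reserve brain for histology, because it usually shows lesions yet cultures poorly at this stage.
5. Confirm growth by qPCR and log outcomes by specimen, because the evidence behind this order is limited.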